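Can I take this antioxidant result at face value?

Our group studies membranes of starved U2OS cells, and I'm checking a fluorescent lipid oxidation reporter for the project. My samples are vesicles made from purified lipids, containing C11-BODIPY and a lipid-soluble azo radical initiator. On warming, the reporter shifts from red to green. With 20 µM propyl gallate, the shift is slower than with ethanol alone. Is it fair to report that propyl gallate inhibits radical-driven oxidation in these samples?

Yes. Propyl gallate becomes misleading when living cells respond to H₂O₂. It increases filopodia in starved U2OS cells, for example, probably by converting their superoxide into that signal, and sorting this out takes catalase and peroxide addition.

Your samples are purified vesicles, with no cells to release superoxide or respond to peroxide. The initiator drives oxidation through peroxyl radicals, which propyl gallate scavenges, so the ordinary interpretation holds. Compare oxidation rates against the matched ethanol control across independent preparations, subtract the background without initiator, and report the inhibition.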